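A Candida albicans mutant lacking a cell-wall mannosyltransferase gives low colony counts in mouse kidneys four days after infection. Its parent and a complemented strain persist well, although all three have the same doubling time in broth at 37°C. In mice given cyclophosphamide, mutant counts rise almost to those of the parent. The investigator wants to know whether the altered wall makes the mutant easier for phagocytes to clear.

The natural first move is to test for a strain-by-treatment interaction and credit it to immunity. However, cyclophosphamide can also cool mice by about 1°C. Healthy mice reach roughly 37.8°C each night, and a mutant that thrives at 37°C may fail at 38°C. Cooling could therefore rescue that strain alone, producing the same interaction.

Grow all three strains in broth and as agar dilution spots at 36, 37, 38 and 39°C and their routine temperature, verified to ±0.2°C. Divide mutant growth rate by parent growth rate in at least three independent runs. Look for a drop that complementation corrects.

Next, record day and night core temperatures in drug and vehicle mice. If the ratio is worse at vehicle temperatures, warm treated mice to match the controls. Loss of rescue supports a thermal cause, whereas continued rescue supports immunity or another drug effect.

Evidence for rescue through cooling is limited and indirect, and both causes may contribute, so let these measurements decide the interpretation.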